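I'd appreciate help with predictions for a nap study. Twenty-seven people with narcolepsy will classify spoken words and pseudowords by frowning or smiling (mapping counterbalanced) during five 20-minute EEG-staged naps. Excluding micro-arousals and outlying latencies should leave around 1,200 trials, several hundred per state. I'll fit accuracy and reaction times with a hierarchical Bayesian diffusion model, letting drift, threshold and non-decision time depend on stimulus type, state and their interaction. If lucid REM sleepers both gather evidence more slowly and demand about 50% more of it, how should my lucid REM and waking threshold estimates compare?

Each word has to be heard, classified and turned into a facial contraction. Sleep may slow hearing and muscle activation, but those delays mainly shift the whole latency distribution, and your state-specific non-decision time can absorb them.

The decision stage raises the question of whether slower drift could masquerade as a higher threshold. The two leave different signatures. As a rough illustration with unit noise, a drift of 1.5 and boundary separation of 1.5 give 90% accuracy and a mean decision time of 0.4 seconds. Halving drift alone gives about 75% and 0.5 seconds. Also raising the boundary by half gives about 84% and 1.0 second, with a much wider spread. Several hundred trials per state, fitted on both choices and latencies, should distinguish those patterns. Parameter trade-offs will widen the intervals, but are unlikely to create or erase a 50% difference.

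Finally, some trials never reach the fit, because they are unanswered or trimmed. Losing the slowest lucid responses would pull that threshold down. Erasing the contrast would require cutting well into the main distribution, however, and ordinary outlier removal should only shave it.

You should expect the lucid REM threshold to come out higher than the waking one, at roughly 1.5 times its value, alongside a lower drift rate. Pooling and trimming may shrink the ratio a little, but the posterior contrast should favour a real increase.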